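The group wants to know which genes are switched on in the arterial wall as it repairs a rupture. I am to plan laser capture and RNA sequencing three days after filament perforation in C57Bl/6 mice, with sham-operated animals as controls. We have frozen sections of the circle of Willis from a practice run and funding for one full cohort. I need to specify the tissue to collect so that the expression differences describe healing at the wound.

The usual choice would be to capture the carotid bifurcation, but that would probably give me unbroken wall bathed in blood, whose response I would mislabel as repair. In C57Bl/6 mice the filament usually seems to leave the internal carotid earlier, near its sharp bend just inside the skull. Blood around a vessel cannot tell me where it tore.

First I will map exits in freshly euthanized pilots, advancing our filament about 2 mm past resistance and leaving it in place while I expose the skull base. Resistance alone does not prove arrival at the bifurcation. This check matters because the evidence is sparse and the site probably depends on strain or filament size.

For the cohort, I will cut the artery flush with the carotid canal under direct vision and retain it through the bifurcation, with short lengths of both branches. I will section from the proximal end and capture only beside a confirmed breach flanked by intact vessel. A missing breach sends me to the skull-base stump. Sham tissue will come from the matching level.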